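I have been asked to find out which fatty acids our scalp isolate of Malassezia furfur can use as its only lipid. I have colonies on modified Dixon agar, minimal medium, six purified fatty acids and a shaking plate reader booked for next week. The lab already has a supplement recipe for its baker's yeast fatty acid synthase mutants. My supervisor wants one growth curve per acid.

That recipe dissolves the acids in Brij-58, so I cannot borrow it. Lipid-starved M. furfur does not grow in Brij-58 even with 1 mM oleate or palmitate, and I would score usable acids as useless. I will use Tergitol NP-40, which permits efficient growth on both and supports none alone. Nonidet P-40 is a different product.

Lipid carried over from Dixon agar could mimic weak growth. I will therefore suspend colonies in water without Tween, then shake about 5 million cells per ml for three days at 33°C in minimal medium without lipid or detergent.

My stocks will be 10 mM fatty acid in 10% Tergitol, warmed and filtered. Each well gets 15 µl stock, 15 µl starved cells and 120 µl medium, giving 1% carrier. I will shake at 33°C, read OD600 hourly for 72 hours and subtract matching cell-free blanks.

The evidence covers only one M. furfur strain, so I will first try our isolate in both carriers with and without palmitate. I need growth with the acid and none without it.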